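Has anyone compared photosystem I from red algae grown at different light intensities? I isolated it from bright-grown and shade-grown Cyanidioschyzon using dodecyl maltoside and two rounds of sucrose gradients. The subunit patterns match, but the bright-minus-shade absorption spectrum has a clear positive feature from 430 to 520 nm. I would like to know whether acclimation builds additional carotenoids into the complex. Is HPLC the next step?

Give both preparations another mild sucrose gradient first, and compare the difference spectra from before and after. Loosely attached carotenoid can follow photosystem I through two gradients, and your bright-grown sample may simply carry more. HPLC would count it along with the integral pigment, and matching subunits cannot exclude it.

Scan an aliquot of each, dilute the rest twofold with sucrose-free buffer, and spin them together on fresh 10–30% gradients without increasing the detergent. Take the equivalent band from each and rescan. Divide every baseline-corrected spectrum by its 550–750 nm area, multiply by chlorophylls per complex, and calculate bright minus shade for each stage.

Disappearance of your feature with no change in the red points to loose pigment. Partial loss calls for another run. A stable feature larger than the scatter between shade preparations deserves HPLC, using the repurified bands.

Experience with this check is limited and comes from cyanobacteria, so watch the red difference for changes suggesting damage or free chlorophyll. Report both stages, since acclimation could involve weakly bound carotenoids that the extra spin removes.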